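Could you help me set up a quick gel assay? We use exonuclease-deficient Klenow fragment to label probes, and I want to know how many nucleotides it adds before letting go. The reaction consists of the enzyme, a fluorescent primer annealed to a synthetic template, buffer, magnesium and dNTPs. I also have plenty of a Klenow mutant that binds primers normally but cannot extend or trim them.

Most people would use excess mutant as a trap, and that is right here. Dead polymerase can lengthen runs when it binds and stabilizes a helicase, but your reaction has none.

Prebind active Klenow to the DNA, then add dNTPs together with the mutant. Quench at several short times and size the products on a denaturing gel once they stop growing. Check that premixing both enzymes before adding DNA nearly abolishes extension, and that doubling the trap leaves lengths unchanged. Product length minus primer length gives the nucleotides added per binding event.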